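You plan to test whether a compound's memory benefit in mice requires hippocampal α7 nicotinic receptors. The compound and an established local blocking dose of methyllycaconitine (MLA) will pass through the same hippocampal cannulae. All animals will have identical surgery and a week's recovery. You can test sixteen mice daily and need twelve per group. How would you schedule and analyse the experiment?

Surgery might affect memory, but every group shares it, so it cannot explain treatment differences. The design does resemble those in which an agent seems ineffective because it must first cross a barrier. A fatty acid fed to deficient worms, for instance, can fail where its ester works, possibly through poorer membrane passage. Similarly, systemic MLA at 10 mg/kg may occupy only about 16% of brain α7 receptors, leaving negatives inconclusive. Results vary between labs, so systemic work calls for measured occupancy and perhaps NS-6740, which can reach about 98%.

That problem requires the drug to enter from the blood. These cannulae deliver it straight into the tissue, so MLA is suitable as planned. Use vehicle, compound, MLA and combined groups, randomising four mice from each to each of three days. Score blind, and estimate the compound-by-MLA interaction with day as a blocking factor.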